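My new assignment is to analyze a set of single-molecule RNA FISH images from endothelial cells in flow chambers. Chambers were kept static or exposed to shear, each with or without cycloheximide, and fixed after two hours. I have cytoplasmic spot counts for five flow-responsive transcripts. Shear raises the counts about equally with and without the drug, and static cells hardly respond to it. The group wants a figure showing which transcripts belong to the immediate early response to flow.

These counts arise from everything a cell has transcribed and exported, minus whatever decayed before fixation. Two chambers can therefore reach the same count by different routes. Cycloheximide might halve the initial response, then let RNA pile up as feedback repression fails. Neither precise counting nor the quiet static control excludes that.

I need chambers fixed sooner. I'll request a shear series at 0.5, 1, 2 and 4 hours to find each onset, followed by all four conditions at onset and afterward. Wherever shear significantly raises mean spots per cell, I'll compute 1 − (B − U)/(S − U), with U static, S shear and B shear plus drug. I'll also substitute the drug-only count for U in the numerator and flag disagreements.

Inhibition remaining under 20% from onset earns the immediate early label. An early 20–80% deficit means probable second phase despite recovery, and over 80% without a drug-only effect means clear second phase.

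Catch-up is inferred from another cell type, so I'll plot our curves to look for it. The current figure can claim only resistance at two hours.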